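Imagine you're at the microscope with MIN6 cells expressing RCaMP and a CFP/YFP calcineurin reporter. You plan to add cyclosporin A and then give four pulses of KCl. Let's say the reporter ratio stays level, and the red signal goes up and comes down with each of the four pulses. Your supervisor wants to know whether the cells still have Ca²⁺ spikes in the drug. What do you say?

You say that they do. Now, some of you will be reaching for another indicator, because you remember what H89 does in these cells. It leaves RCaMP flat through KCl pulses while the spikes go on, and you need the high-affinity sensor YC-Nano50, in separate cells without the CFP/YFP reporter, to see them.

But think about which way that error runs. The indicator misses something that is there. It catches you out when you have a flat Ca²⁺ trace and want to claim that nothing happened. Which trace is flat in our example? It's the calcineurin reporter, as you'd expect with a calcineurin inhibitor in the bath. The Ca²⁺ trace has four spikes for four pulses, so there is no missing response to go looking for.

And consider what you were asked. Your supervisor only wants to know whether spikes occur, and a more sensitive sensor could only give you the same yes. So put the RCaMP trace on a slide, mark the four additions, and report that spiking continues in cyclosporin A.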